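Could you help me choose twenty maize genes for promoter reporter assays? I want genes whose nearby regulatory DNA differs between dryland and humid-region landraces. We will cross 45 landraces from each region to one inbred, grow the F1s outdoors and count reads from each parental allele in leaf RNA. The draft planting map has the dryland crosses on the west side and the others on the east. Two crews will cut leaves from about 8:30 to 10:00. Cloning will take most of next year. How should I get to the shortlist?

Change the planting map first. In field-grown maize hybrid leaves, allelic ratios at hundreds of genes vary with collection order in a session as short as yours. A ratio cancels only what scales both alleles equally. Most genes show no detectable shift, but those that do could take places on your shortlist. Nobody has settled whether time or location is responsible, so balance both.

1. Plant each dryland cross beside a humid-region cross, with the pairs in randomised blocks.
2. Have each crew cut whole pairs in field order, logging order, time, crew and position.
3. Filter reads and SNPs for reference bias. Expect order effects to survive this.
4. Plot region against order and position to confirm that the groups overlap.
5. For each gene, fit log2(landrace count/inbred count) on region, block, crew, a cubic polynomial of order within each crew, and design covariates such as latitude of origin. Weight each ratio by the precision expected from its read count.
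6. Report how many genes vary with order alongside how many differ by region.

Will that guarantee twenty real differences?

No. Statistical false positives remain possible, and the evidence applies to leaves under your field conditions, so a reporter assay may behave differently. What the design does is let you separate region from sampling. With the west and east layout, adjustment could not do that reliably, and how many false candidates you would get is unknown.

Choose up to twenty genes whose regional difference survives adjustment in the paired planting. If the regions end up being harvested one after the other, call the contrast confounded and hold the cloning until you have an interleaved repeat.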